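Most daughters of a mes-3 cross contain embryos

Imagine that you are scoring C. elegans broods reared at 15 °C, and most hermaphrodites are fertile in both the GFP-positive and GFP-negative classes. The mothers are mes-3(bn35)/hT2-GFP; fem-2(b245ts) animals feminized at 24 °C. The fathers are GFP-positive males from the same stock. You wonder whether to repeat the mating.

This is the expected result. Mothers of this background produce mostly sterile daughters when mated to mes-3 homozygotes, which lack MES-3. Your males are GFP-positive, so they carry a functional copy on the balancer, and heterozygous fathers give low sterility even with these mothers.

Fertile GFP-negative daughters are also normal here, because they received maternal MES-3 and had a father with a working gene. Nothing suggests a faulty incubator or a mixed-up strain. Record the counts for each offspring genotype and continue the experiment.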